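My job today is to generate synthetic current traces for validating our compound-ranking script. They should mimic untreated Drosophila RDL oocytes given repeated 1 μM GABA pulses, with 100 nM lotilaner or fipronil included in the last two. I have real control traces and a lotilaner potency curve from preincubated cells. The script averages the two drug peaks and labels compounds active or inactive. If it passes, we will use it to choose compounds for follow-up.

A hasty simulation would send lotilaner's first response in the wrong direction and approve a script that can miss the drug altogether. It would start at 100% and decay toward the roughly one-third remaining current suggested by the potency curve. But an allosteric antagonist can potentiate on first contact. Here I need a first peak near 130% and a second near 70%. Those average to 100%, which the script would call inactive.

I will build the test in this order.

1. I will check against our GABA concentration-response curve that 1 μM is around EC10 or below, where desensitization is limited and current has room to rise.
2. I will start each simulated cell with five stable 30-second control pulses at one-minute intervals.
3. I will add two co-application pulses on that schedule. Lotilaner's first will overshoot, then sag to just above control at 30 seconds. Its second will show partial block. I will vary the overshoot generously between cells.
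4. I will make fipronil inhibit during its first pulse and more deeply during its second. I will also add an inactive enantiomer that stays within about 10% of control. A useful script must distinguish that from lotilaner.
5. I will require separate results for every pulse, with peak and end current each expressed as 100 × test current / corresponding current in the last control pulse.
6. I will keep potency ranking separate. That needs other cells, preincubated for about 75 seconds per concentration and tested near the GABA EC50.

Before signing off, I want real recordings on fresh cells with all three compounds, with the enantiomer's chiral purity checked because active traces matter at high doses. Support for this pattern is limited to lotilaner on the fly receptor at these concentrations, so the script must allow an overshoot in related compounds without requiring one.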